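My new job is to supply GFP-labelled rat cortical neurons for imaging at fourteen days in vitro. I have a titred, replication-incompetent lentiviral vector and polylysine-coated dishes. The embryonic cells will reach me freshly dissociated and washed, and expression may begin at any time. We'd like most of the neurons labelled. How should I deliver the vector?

I'm relying on a particle getting to the cell surface, so I should ask whether anything is in the way. Shielded targets read as negative, as when RNA probes miss faint expression in an intact embryo's dense jaw, possibly through poor penetration. Two-week-old neurons raise that worry, because their hyaluronan-rich matrix seems to obstruct vector, and hyaluronidase helps in established cultures.

But the obstacle has to exist at the time of delivery, and day fourteen is only when we image. I'll have the cells straight after dissociation, before they've built that coat. Transduction at plating is standard practice, and matrix laid down afterwards can't affect the entry of a vector that has already integrated.

I'll plate the cells, add vector alone at our usual dose once they attach, and feed them on the normal schedule.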